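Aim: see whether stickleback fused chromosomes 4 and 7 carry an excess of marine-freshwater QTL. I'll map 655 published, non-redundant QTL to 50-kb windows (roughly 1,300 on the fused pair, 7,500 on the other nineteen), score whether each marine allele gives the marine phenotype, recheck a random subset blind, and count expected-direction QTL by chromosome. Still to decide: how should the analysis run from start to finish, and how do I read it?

My first thought is that long chromosomes collect more QTL anyway, but the windows handle that. The pair holds 1,300 of 8,800, or 14.8%, so I'd expect about 97 of 655 before filtering. Gene density would have to be about double to explain a doubled QTL density, which is implausible across whole chromosomes.

I also wonder about independence, since chromosomes 4 and 7 carry the heavily studied Eda and Pitx1. Using non-redundant QTL deals with repeat reports, though one locus can still affect several traits, so I'd check sensitivity to that.

I'd therefore place each QTL once, by its peak or interval midpoint on one assembly, score direction, do the blind recheck, and retain the N expected-direction QTL. I'd compare the pair's count with 0.148 × N, getting a p-value from about 10,000 random placements across windows. Then I'd repeat with windows weighted by gene count, and with overlapping QTL from the same cross collapsed, reporting fold enrichment for the pair and each chromosome.

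If N were 400, I'd expect 59, and roughly 72 or more would indicate an excess at one-sided 5%. An excess surviving those checks means these chromosomes are enriched for mapped marine-freshwater QTL, though it doesn't show whether that enrichment preceded or followed fusion.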